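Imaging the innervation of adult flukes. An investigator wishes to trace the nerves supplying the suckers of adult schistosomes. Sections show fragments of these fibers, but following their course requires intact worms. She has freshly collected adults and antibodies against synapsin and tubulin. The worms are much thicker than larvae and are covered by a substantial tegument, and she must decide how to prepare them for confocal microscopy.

Thick specimens invite protease treatment, but permeabilization must suit both the antibody and the structure. In cercariae, Proteinase K weakens synapsin labeling, probably by cleaving the epitope. Mild digestion also frequently extinguishes tubulin staining in nerves while preserving it in excretory cilia. An investigator who blames poor penetration and digests for longer may therefore remove more of her target.

The starting point for synapsin is 2 hours of fixation in 4% formaldehyde, a rinse in PBS with 0.3% Triton X-100, and 20 minutes in 1% SDS in PBS at room temperature. No protease is used. Specimens are then rinsed, blocked, and incubated overnight at 4 °C in each antibody, with thorough washing between them.

This preparation has qualitative support in cercariae and miracidia with the monoclonal against Drosophila synapsin. It is not established for adults or other synapsin antibodies. The investigator should therefore stain digested and undigested worms in parallel and inspect ganglia, cords and sucker fibers individually. Overall brightness is a poor guide, since cilia alone can supply it.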